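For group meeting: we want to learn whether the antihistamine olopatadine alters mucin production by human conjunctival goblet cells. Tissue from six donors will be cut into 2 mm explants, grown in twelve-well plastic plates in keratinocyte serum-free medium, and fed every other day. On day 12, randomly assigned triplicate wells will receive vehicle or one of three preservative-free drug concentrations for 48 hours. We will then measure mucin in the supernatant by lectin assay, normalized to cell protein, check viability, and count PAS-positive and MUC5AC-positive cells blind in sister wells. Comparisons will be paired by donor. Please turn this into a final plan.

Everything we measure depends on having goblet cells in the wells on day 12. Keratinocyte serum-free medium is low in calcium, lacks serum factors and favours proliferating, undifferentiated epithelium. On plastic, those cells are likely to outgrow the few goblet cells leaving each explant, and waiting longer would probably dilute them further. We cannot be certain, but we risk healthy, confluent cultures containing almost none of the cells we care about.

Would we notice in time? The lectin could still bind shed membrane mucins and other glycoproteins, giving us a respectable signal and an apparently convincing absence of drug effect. Our MUC5AC counts could mislead us too. We are asking about production, so which of our readouts would go blank if production had stopped a week earlier? Possibly none would. Goblet cells arrive loaded with granules, and a cell living off that store could still stain and release mucin. We cannot tell from the plan whether this will happen, but we need a measure that fades when synthesis stops, and fresh tissue to show its normal level.

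We will use the first donor as a pilot, saving RNA from freshly isolated epithelium and from untreated outgrowths on days 7 and 14, with the explants removed. MUC5AC RT-qPCR, normalised to stable reference genes, must show expression that stays reasonably near the starting level through the dosing window. If it does, the randomised, donor-paired experiment goes ahead with mRNA added to its readouts. If it collapses, we will pilot serum-containing medium against the same standard before committing more tissue, however well the cells stain.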